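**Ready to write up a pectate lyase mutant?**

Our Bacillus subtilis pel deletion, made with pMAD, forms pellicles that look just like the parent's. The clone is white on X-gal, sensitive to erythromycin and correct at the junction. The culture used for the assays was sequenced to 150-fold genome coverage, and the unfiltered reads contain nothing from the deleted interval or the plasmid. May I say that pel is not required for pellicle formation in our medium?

**Best answer**

A junction sequence describes just one place in the chromosome. Since pMAD clones sometimes pick up the target gene at a second site, a mutant supported only by its junction and marker loss normally needs a PCR with both primers inside the deletion.

Your sequencing has already answered that question. At 150-fold coverage, a copy anywhere in the genome would have contributed plenty of reads, and you found none. You can skip the extra PCR and state that pel is not required for pellicle formation in the medium you tested.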